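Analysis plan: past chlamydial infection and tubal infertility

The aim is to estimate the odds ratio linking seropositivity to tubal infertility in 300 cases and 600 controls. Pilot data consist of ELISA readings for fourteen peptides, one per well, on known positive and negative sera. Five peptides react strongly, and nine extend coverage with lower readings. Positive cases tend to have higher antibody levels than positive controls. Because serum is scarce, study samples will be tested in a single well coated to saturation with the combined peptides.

An odds ratio calculated straight from the fourteen-peptide well could be inflated, because weakly positive controls would be missed more often than cases. Co-coating generally lowers signal below that of a serum's best peptide despite abundant antigen, probably through loss of bivalent binding. Pilot coverage therefore cannot be assumed.

We will settle the exposure assay first.

1. The starting blend will contain the five strong peptides, each at one fifth of the total.
2. Since experience with small blends differs by laboratory, every candidate will be run beside its components on the same pilot sera, with identical detection and serum-specific background subtraction. Negative sera will define each candidate's cutoff.
3. Retention, the blended signal divided by the best individual signal, will be estimated separately for weak reactors. Best signals below cutoff divided by typical retention will be flagged.
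4. Further peptides will enter only if gains exceed losses at matched specificity.
5. Independent sera will confirm sensitivity against separate wells and the top peptide.

We will then fit the logistic model, with a misclassification analysis allowing lower sensitivity in controls.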